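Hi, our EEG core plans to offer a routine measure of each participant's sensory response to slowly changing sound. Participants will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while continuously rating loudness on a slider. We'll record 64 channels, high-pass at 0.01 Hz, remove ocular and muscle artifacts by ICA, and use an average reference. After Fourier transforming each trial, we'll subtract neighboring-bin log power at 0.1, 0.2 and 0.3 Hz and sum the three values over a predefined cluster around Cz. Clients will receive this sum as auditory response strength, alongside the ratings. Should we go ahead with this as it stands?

The sum measures auditory response strength only if the excess power at 0.1 Hz and its harmonics comes from hearing the sound, so consider what else could put power there or remove it.

A 30-second trial gives bins spaced at 1/30 Hz, placing the targets exactly on bins 3, 6 and 9, each with immediate neighbors free of other harmonics. The 0.01 Hz high-pass lies a decade below the fundamental and costs little signal. Sweat and electrode drift are large here but broadband, so neighbor subtraction largely removes their contribution, leaving some bias from spectral curvature. Insert earphones keep the transducers away from the electrodes, making stimulus pickup unlikely. The average reference changes the topography but cannot create a periodicity.

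The slider, however, does more than record loudness. A participant following the sound plans, executes and feels a hand movement that repeats at exactly 0.1 Hz. Speed peaks and direction reversals occur twice per cycle, contributing at 0.2 Hz, and uneven tracking adds further harmonics. Slow movement-related potentials from supplementary motor and sensorimotor cortex are prominent around Cz and can rival or exceed a slow auditory response.

Nothing in the pipeline separates the two. Removing ocular and muscle components by ICA leaves motor cortical activity intact. Neighbor subtraction preserves it because it occupies the target bins, and thirty trials only estimate the mixture more precisely. Regressing out slider position would also remove auditory signal, since position closely follows the sound envelope. Two participants with identical auditory responses could thus receive different scores simply because one moves more vigorously.

As it stands, the protocol runs a serious risk of reporting motor tracking as sensory strength and should not go ahead. The EEG score should come from trials with eyes fixated and hands still, with slider ratings collected in a separate, later block.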